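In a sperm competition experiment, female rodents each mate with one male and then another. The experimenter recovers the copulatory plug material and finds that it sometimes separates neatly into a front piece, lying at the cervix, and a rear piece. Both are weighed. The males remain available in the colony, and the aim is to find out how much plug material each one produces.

A plug can break cleanly at a place other than the boundary between two ejaculates. In bank voles, the front piece can hold protein from both males, while the rear piece holds just part of the second male's deposit.

Question 1. What goes wrong if each male is assigned one piece?

Any second-male material at the front is credited to his rival. His plug is underestimated, and the first male's retained material is overestimated by the same amount. A balance reveals neither that amount nor how much of the first plug was lost.

Question 2. What belongs in the data sheet?

Enter each piece's position and mass, along with the total. Mark both males' plug masses as missing, omit these cases from individual mass analyses, and report their number. The evidence is too thin to supply a correction factor or a mixing rate for other species, and confirming origin requires isotope labelling.

Question 3. How should plug production be estimated?

Rest each male for at least a week, then weigh his plug from a mating in which he is the only male. Alternatively, use seminal vesicle mass after checking that it predicts single-male plug mass in these animals.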